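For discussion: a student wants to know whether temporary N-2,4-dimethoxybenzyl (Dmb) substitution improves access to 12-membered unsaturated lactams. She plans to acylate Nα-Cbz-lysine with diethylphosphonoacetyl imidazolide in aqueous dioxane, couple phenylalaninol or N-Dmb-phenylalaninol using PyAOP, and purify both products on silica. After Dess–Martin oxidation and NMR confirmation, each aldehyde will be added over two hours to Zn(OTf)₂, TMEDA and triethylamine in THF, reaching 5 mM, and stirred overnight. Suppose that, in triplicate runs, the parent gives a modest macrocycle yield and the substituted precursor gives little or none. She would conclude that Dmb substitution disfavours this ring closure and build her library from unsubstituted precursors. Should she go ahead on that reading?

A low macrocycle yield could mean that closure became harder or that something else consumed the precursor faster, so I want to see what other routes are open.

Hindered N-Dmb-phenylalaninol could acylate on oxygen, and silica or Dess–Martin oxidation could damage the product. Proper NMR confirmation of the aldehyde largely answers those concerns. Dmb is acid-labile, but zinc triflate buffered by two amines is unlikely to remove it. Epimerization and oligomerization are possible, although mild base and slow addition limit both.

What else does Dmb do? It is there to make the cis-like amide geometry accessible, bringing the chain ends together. It is also bulky, so its net effect should depend on what lies next to it. In her precursor it sits on the phenylalaninol nitrogen, attached to the carbon that already carries both a benzyl group and the aldehyde. The phosphonate anion has to attack in that crowded spot. The chain might fold perfectly well and still fail to close.

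Could she get the folding without that crowding? The ring contains two amides, and the other joins the lysine ε-nitrogen to the phosphonoacetyl group. Substitution there should also make a turn more accessible while leaving the aldehyde as open as in the parent. That does not guarantee a better yield, but failure at the central amide cannot rule it out, however well it replicates.

I would conclude only that Dmb on the central amide disfavours closure. Before choosing a library route, she should install Dmb on the ε-nitrogen of Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde and NaBH₃CN, then phosphonoacetylate and continue with unsubstituted phenylalaninol. A small comparison of both placements and the parent, under the same two-hour addition to 5 mM, should decide which precursor she uses.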